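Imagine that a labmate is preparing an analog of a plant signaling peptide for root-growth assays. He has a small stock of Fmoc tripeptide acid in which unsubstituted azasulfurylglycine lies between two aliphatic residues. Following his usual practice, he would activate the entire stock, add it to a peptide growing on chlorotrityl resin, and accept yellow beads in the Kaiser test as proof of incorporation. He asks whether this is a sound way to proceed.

Yellow beads arise whenever the primary amines are consumed, whatever has attached to them. With this class of fragment, what attaches can be mainly the N-terminal residue alone. The evidence comes from a single fragment on lysine-loaded Rink amide resin, so his may behave differently, but he would be staking his whole stock on a test that cannot tell.

Since he already owns the acid, he should confirm that it is free of the Fmoc-protected N-terminal amino acid. He should then couple it to just 5–10 mg of resin, cleave, and look by LC-MS for both the intact product and one lacking two residues.

The default route for such fragments is to mask the sulfonyl-bound hydrazide nitrogen before activation. That means treating the N-terminal Alloc tripeptide tert-butyl ester with Fmoc-OSu and sodium carbonate in aqueous dioxane, cleaving the ester with TFA, and coupling with diisopropylcarbodiimide and HOBt. Protection sacrifices around a third of the material but allows intact incorporation.

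He should commit his stock only if the sample shows good conversion to intact product, and otherwise make the protected fragment.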